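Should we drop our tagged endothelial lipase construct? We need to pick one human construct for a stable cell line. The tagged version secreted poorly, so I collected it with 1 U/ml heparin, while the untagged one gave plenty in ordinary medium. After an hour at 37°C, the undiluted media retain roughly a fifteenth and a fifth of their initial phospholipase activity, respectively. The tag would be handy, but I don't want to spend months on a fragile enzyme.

Keep both for now, because your harvest could explain the whole gap. With that much heparin, soluble endothelial lipase can lose half its activity in about 15 minutes instead of about 25. An hour is then four half-lives instead of roughly two and a half, which predicts much what you describe with no contribution from the tag. Expressing results relative to initial activity cannot cancel unequal decay rates.

The essential control is untagged enzyme aged in the same amount of heparin.

1. Split cold untagged medium and bring one portion to 1 U/ml. Include a heparin-free tagged harvest too, if its signal is usable.
2. Warm these beside your tagged preparation at 37°C, sampling at 0, 5, 10, 20, 30 and 60 minutes.
3. Read blank-subtracted rates at room temperature.
4. Fit ln(rate) against time, omitting points near background. The half-life is ln(2) divided by the magnitude of the slope.

Blame the tag only if the difference survives at equal heparin. The evidence on heparin is thin, but your split sample tests it directly.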